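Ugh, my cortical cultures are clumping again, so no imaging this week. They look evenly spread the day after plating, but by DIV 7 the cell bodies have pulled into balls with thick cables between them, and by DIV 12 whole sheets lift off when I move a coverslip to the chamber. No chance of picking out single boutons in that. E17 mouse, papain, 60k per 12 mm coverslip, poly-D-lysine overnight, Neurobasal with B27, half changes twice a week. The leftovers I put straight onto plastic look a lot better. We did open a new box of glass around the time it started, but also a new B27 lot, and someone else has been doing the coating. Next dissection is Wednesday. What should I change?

My bet is the glass or its coating. Neurons that spread, then bundle and peel are losing their grip, and the healthier cells on plastic make the B27 an unlikely culprit.

Before Wednesday, soak the coverslips in 1 M HCl or concentrated nitric acid overnight, rinse thoroughly in water, and sterilize them. Coat overnight with fresh poly-D-lysine at 0.1 mg/ml in 0.1 M borate, pH 8.5, then rinse three times in sterile water. Check that it's high molecular weight, at least 70 kDa, and go through the procedure with whoever is coating, looking for a changed dilution, old stock or floating coverslips.

Split the dissection between old glass (or borrowed glass that works), new glass prepared as usual, and acid-cleaned new glass, with each of you coating half. Keep the density and medium unchanged. By DIV 7 you should know whether clumping follows the glass or the coater. Only chase the B27 if everything clumps, including the plastic.

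As insurance, add 5 to 10 µg/ml laminin over the poly-D-lysine on a few coverslips, and plate some cells in polymer-bottomed imaging dishes so you have something to image regardless. If cleaned glass still fails, try 0.05 to 0.1% polyethyleneimine, rinsed very well. Feed gently down the wall, since a lifted edge takes the sheet with it.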